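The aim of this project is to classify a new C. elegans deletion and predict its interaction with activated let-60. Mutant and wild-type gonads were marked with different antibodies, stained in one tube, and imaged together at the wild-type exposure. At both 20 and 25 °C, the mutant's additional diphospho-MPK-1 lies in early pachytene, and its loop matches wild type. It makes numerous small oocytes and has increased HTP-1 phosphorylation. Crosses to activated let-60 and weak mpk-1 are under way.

We will treat the deletion as increasing MPK-1 output. Extra phosphorylation can point the wrong way when it is confined to the loop and the oocytes are normal, as with loss of rskn-1, which suppresses activated Ras. Here the increase is in early pachytene, the region linked to Ras-driven small oocytes. Morphology and substrate phosphorylation agree with it, so the straightforward interpretation applies.

We predict that the deletion will enhance the small oocytes of activated let-60 and lessen the enlargement caused by weak mpk-1.

The primary outcome will be oocyte cross-sectional area at matched positions in age-matched adults. A scorer blind to genotype will measure one gonad arm per worm, and each worm will contribute one mean. Each double mutant will be compared with its single mutants and wild type, separately at 20 and 25 °C. We will report differences with confidence intervals. If the interactions follow our prediction, we will describe the gene as an inhibitor of MPK-1 signaling in oocyte growth.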